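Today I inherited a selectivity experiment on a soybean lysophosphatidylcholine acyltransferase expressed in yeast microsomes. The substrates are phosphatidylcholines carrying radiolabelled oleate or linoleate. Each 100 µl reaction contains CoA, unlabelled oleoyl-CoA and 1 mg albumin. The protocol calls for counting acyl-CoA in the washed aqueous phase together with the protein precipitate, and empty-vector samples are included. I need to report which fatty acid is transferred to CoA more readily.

A hasty ranking would mistake product survival for enzyme preference if one of the CoA esters were being selectively destroyed. That happens with ricinoleate in yeast microsomes. Thioesterases attack its CoA ester about five times faster than oleoyl-CoA, and albumin hardly protects it. In that case I would have to add the free acid from the chloroform phase and use a CoA scavenger to rule out phospholipases.

My labels, though, are oleate and linoleate. Both are ordinary unsaturated C18 chains, and their CoA esters remain recoverable with this much albumin. The acyl-CoA fraction is a suitable measure, so I will follow the protocol as written.

I will extract, wash the aqueous phase and protein three times with chloroform, and keep the precipitate because it carries most of the product. Then I will saponify, acidify, extract and count the fatty acids. For each substrate, transfer is acyl-CoA dpm minus empty-vector dpm, divided by specific radioactivity. The linoleate value divided by the oleate value gives the preference I was asked for.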